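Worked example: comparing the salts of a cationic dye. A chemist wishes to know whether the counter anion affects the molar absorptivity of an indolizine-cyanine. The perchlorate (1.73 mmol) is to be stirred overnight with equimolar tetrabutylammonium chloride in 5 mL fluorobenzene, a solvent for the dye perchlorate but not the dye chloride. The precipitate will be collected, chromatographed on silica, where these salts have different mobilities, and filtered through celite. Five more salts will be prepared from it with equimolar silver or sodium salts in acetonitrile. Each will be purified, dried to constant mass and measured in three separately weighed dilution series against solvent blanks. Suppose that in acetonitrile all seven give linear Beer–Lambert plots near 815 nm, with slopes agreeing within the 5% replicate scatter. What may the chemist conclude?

The chemist may conclude that, in dilute acetonitrile, the counter anion has no detectable effect on the dye's molar absorptivity near 815 nm. Any differences among these seven salts are too small to resolve against the 5% scatter.

When supposedly different compounds give the same answer, it is natural to ask whether the exchanges worked, since seven samples of unchanged perchlorate would also agree. For that to explain the result, perchlorate would have had to come through two steps that select against it. It stays dissolved in fluorobenzene while the chloride precipitates, and the two salts then move differently on silica. The later exchanges are driven by precipitation of silver chloride or sodium chloride, both very poorly soluble in acetonitrile, and each product is purified. Wholesale failure is therefore implausible, and a trace of residual starting salt could not hide a substantial difference.

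The measurements also support the comparison. Drying to constant mass and weighing three separate portions make the concentrations dependable, with each calculated from that salt's own formula mass. Solvent blanks remove the background, and the linear plots give no sign of concentration-dependent aggregation over the range used. Each slope divided by the path length is then the molar absorptivity.

Agreement is what the chemistry predicts. The near-infrared band belongs to the conjugated cation, which is identical in every sample. A dye this strongly absorbing is measured at micromolar concentrations, where its salts are almost fully dissociated in a solvent as polar as acetonitrile. The cation is surrounded by solvent and seldom has an anion close enough to perturb its transition.

A single molar absorptivity, quoted with its roughly 5% uncertainty, therefore describes all seven salts under these conditions.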